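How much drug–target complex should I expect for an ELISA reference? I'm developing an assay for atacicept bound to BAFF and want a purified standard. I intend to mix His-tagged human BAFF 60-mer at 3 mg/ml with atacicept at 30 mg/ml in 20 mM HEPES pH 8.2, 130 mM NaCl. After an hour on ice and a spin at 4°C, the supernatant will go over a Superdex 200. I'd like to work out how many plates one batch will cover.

Most people would estimate from the BAFF input and allow for some loss on the column. With your procedure, though, expect almost no standard at all. At those concentrations the mixture precipitates heavily on ice, and the supernatant gives you free atacicept with little or no complex.

Your reference material will be in the pellet, which is recoverable despite its appearance. After the spin, move the supernatant to another tube and save it. Dissolve the pellet in your HEPES buffer at room temperature, and do not return it to the ice bucket, where it would precipitate again. Run the Superdex at room temperature too, and collect the early peak that precedes unbound drug.

Aggregates also elute early, so examine that peak by negative-stain electron microscopy beside BAFF alone. You want intact, coated particles about 340 Å wide, compared with about 220 Å for uncoated ones.

There is no established yield to budget from. Make one batch from the redissolved pellet, measure the protein in the pooled peak, and calculate your number of plates from that amount.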